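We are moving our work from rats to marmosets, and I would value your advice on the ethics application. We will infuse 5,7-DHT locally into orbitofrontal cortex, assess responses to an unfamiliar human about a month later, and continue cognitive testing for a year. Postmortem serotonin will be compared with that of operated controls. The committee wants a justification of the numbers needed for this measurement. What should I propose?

Base the calculation on tissue taken when the one-month assessment begins. Local infusion largely spares serotonin cell bodies, so levels can rebound. Rat orbitofrontal cortex can go from roughly 80% depleted to normal by about three months, although medial prefrontal cortex recovers incompletely. Marmosets can recover too, so your one-year samples may match controls however many you collect.

Begin with a small pilot, because the rat timetable is rough and cannot be assumed for monkeys. Then request a dedicated verification group, infused identically, with its own operated controls. Each arm needs approximately 16 × (SD/difference)² + 1 animals for 80% power at two-sided alpha 0.05. Placeholder values of 25 percentage points for SD and 60 for depletion give four. Update these from the pilot and allow for attrition.

Compare raw concentrations with controls, including dopamine, noradrenaline and adjoining cortex. Move essential cognitive tests early, or add a collection alongside them. Finally, tell the committee that the one-year assay describes recovery, and that normal values will not disqualify any animal.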